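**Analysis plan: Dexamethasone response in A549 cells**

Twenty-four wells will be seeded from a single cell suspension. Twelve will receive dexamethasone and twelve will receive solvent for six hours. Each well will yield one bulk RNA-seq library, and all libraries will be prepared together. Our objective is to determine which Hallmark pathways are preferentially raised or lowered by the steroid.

The permutation scheme for gene-set enrichment analysis (GSEA) will be fixed before any pathway results are viewed. Wells seeded together may have very low dispersion, giving abundant genes much larger scores for the same fold change. Permuted labels do not reproduce such scores, so sets with no surplus of responsive genes can pass, even with twelve replicates.

We will estimate dispersions from raw counts using edgeR. After median-of-ratios normalization, we will calculate SNR = (mean₁ − mean₂)/(SD₁ + SD₂), order genes by mean count, and draw one SNR boxplot per 1,000 genes. This plot will decide borderline cases.

If the boxes broaden steadily past a few tens of reads, the primary analysis will be preranked GSEA on signed SNR for all expressed genes. It will use gene-set permutation and the classic statistic, which considers only rank. If the boxes level off and dispersions mostly exceed 0.1, we will permute phenotypes.

Gene-set permutation overstates significance for correlated genes, and neither scheme is established as better overall. Principal findings will therefore also be tested with camera.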